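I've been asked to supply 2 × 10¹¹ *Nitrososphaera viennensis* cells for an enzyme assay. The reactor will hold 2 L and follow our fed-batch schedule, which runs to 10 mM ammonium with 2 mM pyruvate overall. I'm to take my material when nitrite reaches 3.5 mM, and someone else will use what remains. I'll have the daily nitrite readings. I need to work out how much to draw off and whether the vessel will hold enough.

Ordinarily I would multiply nitrite by 3.4 × 10⁷ cells/mL per mM, and the weakness of doing so is that nitrite can keep accumulating after cells stop multiplying. On this feeding schedule, that happens from about 6 mM nitrite, with density stuck near 2 × 10⁸ cells/mL. A late harvest would come up short.

My harvest is at 3.5 mM, though. That is comfortably inside the stretch where nitrite and cell number rise together, in fed-batch as well as in batch. What matters for my material is how far the culture has got when I collect it. I can use the conversion as it stands, with no cell count and no change to the feed.

At 3.5 mM, I should have about 1.2 × 10⁸ cells/mL. Dividing 2 × 10¹¹ by that gives just under 1.7 L, so the vessel holds enough. I'll take 1.8 L to allow a little for losses in the centrifuge, and tell the next user that about 200 mL will be left.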